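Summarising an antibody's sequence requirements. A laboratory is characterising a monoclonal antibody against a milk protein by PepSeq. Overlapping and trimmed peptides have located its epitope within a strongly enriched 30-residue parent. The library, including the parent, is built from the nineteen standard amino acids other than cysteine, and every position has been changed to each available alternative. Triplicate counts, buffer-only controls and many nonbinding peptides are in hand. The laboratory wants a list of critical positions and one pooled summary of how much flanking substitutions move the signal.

Before pooling flanking variants, check which amino acids were introduced. In this assay, adding a lone cysteine to a cysteine-free parent tends to reduce enrichment wherever it lands. That expectation rests on few antibodies, but it is reason to examine such variants separately, since they can pull a pooled summary downward. This library contains no cysteine, so the ordinary pooled analysis is appropriate.

First, convert each sample's counts to reads per million, which removes differences in sequencing depth. Bin the peptides by their abundance in the buffer-only controls, and subtract each peptide's control mean from its value.

Second, calculate Z = (value − bin mean) / bin standard deviation. Take the mean and standard deviation from the bin's 95% highest-density interval, so that strong binders do not inflate the background. Average the three replicates.

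Third, divide each flanking variant's mean Z by the parent's mean Z. Pool all these ratios and report their median and spread beside the range of the parent replicates. No amino acid needs to be set aside or corrected. Individual variants may lie well above or below the parent, and this spread is the quantity the laboratory asked for.

Fourth, call a position critical only if most of its substitutions abolish binding. For a strongly enriched parent, a working rule is mean Z below 5 for at least 12 of 19 substitutions. There are 18 alternatives here, so requiring 12 keeps nearly the same proportion. State this adaptation in the report.

Finally, check that the critical positions lie within the epitope defined by trimming. The list and the pooled summary can then be reported as they stand. Because Z measures enrichment, any important claim about affinity needs an independent measurement, such as surface plasmon resonance.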